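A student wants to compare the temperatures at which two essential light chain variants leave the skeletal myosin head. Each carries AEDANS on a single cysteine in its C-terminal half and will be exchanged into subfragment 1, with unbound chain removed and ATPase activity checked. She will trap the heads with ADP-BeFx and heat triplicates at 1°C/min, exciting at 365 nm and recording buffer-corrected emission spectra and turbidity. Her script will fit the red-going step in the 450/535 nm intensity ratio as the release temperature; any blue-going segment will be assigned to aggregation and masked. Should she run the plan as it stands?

The script assumes that a departing light chain carries AEDANS into wetter surroundings, shifting its emission to the red. Free chain at the start would blur that step, but she removes it, and the ATPase check makes gross damage from the exchange unlikely. Taking a ratio also cancels much of the ordinary thermal dimming.

What concerns me is what the heavy chain does to the probe during heating. The C-terminal half of the essential light chain lies close to the motor domain. When that domain unfolds, it exposes hydrophobic surface right beside the label, and then aggregates. A loosening chain could stick there immediately, or be recaptured by neighbouring heads as denatured protein accumulates. Either would shield AEDANS and shift it to the blue. ADP-BeFx stabilises the motor domain, but I cannot assume that this opens a window for clean release, since the chain may stay bound until the head unfolds.

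So the loss of native binding could well occur within the very segment she masks. Turbidity would not settle the matter, because release and aggregation can coincide, and a buffer blank reproduces neither. Any remaining red step might reflect local loosening or unfolding of the light chain itself, and triplicates would simply repeat the misassignment. I think a blue or mixed response is a substantial risk, although I cannot be sure which direction will dominate.

She should not run it as it stands. I would keep the complete curves and fit transitions in either direction, calling them changes in probe environment. To connect those to release, she should take aliquots along the same ramp for each variant and measure free chain by size exclusion after spinning out aggregates. Only a transition that tracks the appearance of free chain should be reported as an apparent release temperature.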